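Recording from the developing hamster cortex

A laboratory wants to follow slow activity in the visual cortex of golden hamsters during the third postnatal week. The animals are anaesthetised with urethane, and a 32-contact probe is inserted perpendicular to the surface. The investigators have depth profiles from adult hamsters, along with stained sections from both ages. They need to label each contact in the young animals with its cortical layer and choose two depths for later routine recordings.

Build a depth profile for the young animals and tie it to their own histology. The adult profile cannot supply the labels, even after scaling, because the depth at which slow waves change sign depends on which synaptic currents dominate.

Rat hindlimb cortex under urethane illustrates the size of the problem. Adult delta waves reverse abruptly near 400 µm, in layers II–III, and are most negative in layer V. At days 14–16 they reverse gradually at about 750–900 µm, in layers IV–V, and are most negative in layer VI. The layers already have roughly adult thickness, but strong middle-layer sinks have yet to develop. Scaling down moves the predicted reversal in the wrong direction. These figures have a narrow evidence base, and hamster values must be measured as follows.

1. Record several animals at each age of interest, with contacts spanning the cortex. Use a distant reference, such as a neck wire, since a nearby one distorts the profile.
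2. Express contact positions as depths below the pia.
3. Filter at 0.5–3 Hz and calculate the mean squared voltage at each depth.
4. Locate the power trough and check that simultaneous waves have opposite signs above and below it. Be prepared for weak signals and a broad minimum.
5. Report the median reversal depth and its spread for each age.
6. Mark the tracks. Calculate shrinkage as s = √(section area after processing / area before), and divide histological depths by s to assign layers.
7. For unclear profiles, calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is contact spacing. Negative values identify sinks.

Choose routine depths that give clear, opposite signals across animals. The reversal can serve as a layer marker only at ages for which this calibration has been done.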